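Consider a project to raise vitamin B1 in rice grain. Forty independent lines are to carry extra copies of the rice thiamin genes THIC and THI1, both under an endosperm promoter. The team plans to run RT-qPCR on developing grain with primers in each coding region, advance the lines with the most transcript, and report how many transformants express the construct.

Coding-region primers count native and transgene transcripts together. In Arabidopsis seedlings with both genes driven by 35S, these totals can look normal while free thiamin rises more than tenfold, most likely because the plant lowers its native expression. In rice grain, this is a possibility to check before discarding anything.

Add an RT-qPCR assay for each transgene, using a transcribed region unique to the construct, and confirm that untransformed rice gives no signal. Then choose a few expressing lines with a range of totals. Measure free thiamin, thiamin monophosphate and thiamin pyrophosphate in their grain by LC-MS/MS, and see whether transcript totals follow thiamin before committing to chemistry on all forty. Judge nutritional gain by the molar sum of the three forms.

If totals prove flat, the report can safely say that transgene transcript was detected without a rise in total transcript. Calling those lines silent would be wrong, and claiming that native expression fell would go too far without a native-specific assay. Count expressers by transgene signal, and advance them on measured B1.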